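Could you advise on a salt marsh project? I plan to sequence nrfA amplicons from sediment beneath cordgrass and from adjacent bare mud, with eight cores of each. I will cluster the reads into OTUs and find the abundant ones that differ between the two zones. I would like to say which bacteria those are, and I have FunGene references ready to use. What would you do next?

Check your references before relying on them. In agricultural soil, FunGene's plain lineages leave many abundant, responsive nrfA OTUs at "Bacteria", while a clade-labeled database leaves far fewer unclassified. That is not established for marsh sediment.

The reason is also unsettled. One taxon may occur in several gene clades and confuse the classifier, or the clade database may simply hold closer references. You can proceed either way, because one database can cover both possibilities.

Gather references with established clades, including sediment clones, and pad missing ranks. Make a second copy with every rank prefixed by the sequence's gene clade. Classify against FunGene and both copies using mothur's Wang method at one cutoff, such as 50% bootstrap support. Measure errors with known sequences withheld from all three. Count clone-only matches separately, and report them as clades.

If FunGene reliably names your target OTUs, keep it. If the unprefixed set supplies the gain, use that. Keep prefixes if they add names without more errors, and seek closer references if neither copy helps.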